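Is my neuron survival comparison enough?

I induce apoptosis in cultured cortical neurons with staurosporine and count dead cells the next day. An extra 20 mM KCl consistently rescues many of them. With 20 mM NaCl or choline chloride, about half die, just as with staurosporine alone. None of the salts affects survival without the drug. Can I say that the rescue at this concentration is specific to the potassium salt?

A single dose can hide potassium selectivity when the control salts also protect and all the responses approach the same floor, as can occur in amoebic killing. That calls for titrating each salt and comparing potencies. Your sodium and choline cultures die just as often as those given the drug alone, so nothing is being masked.

Go ahead and compare KCl with each control across independent cultures, reporting differences and confidence intervals. You can call the rescue potassium-selective at 20 mM. Whether it reflects reduced efflux or another consequence of depolarization is a separate question.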